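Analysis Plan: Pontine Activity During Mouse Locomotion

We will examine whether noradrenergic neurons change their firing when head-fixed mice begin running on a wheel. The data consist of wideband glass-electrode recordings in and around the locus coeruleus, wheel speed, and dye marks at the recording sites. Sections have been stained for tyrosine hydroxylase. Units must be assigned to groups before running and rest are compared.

An extracellular spike reflects membrane currents as seen through an electrode and filter. Among ordinary neurons, the phases tend to stretch together, so some spikes are broad without differing in shape. Noradrenergic-type spikes have a similar first phase followed by an unusually delayed trough, and they need not be notched. We will therefore classify by proportion, which cancels the stretching that confounds width.

1. We will filter all recordings at 0.3–3 kHz, average each unit's spikes and orient the main peak upward.

2. Using one onset rule, we will measure D2 to the baseline crossing after the peak and D3 to the subsequent trough. We will check our landmarks by seeing whether ordinary spikes give D3/D2 near 1.5.

3. We will plot D3 against D2, looking for a tight line of ordinary units with candidates above it.

4. An analyst blind to running responses will inspect the histogram of D3/D2. The starting cutoff will be 1.7, with higher values counted as candidates. That value derives from sparse rat A7 evidence and has not been independently validated, so we will move it to the gap in our mouse data. If there is no gap, we will report that waveforms did not separate the units.

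5. Candidates whose dye marks lie among tyrosine hydroxylase-positive neurons will be called putative noradrenergic. All remaining units will form the other group, because waveform alone overcounts.

6. We will recompute ratios during rest and running, since faster firing can raise them slightly. Slow, regular discharge in quiet waking, around 1 Hz with an interval coefficient of variation at most 0.5, will count as support only.

7. We will estimate rate changes at running onset, accounting for units from the same mouse, and repeat with borderline units reassigned. Any definite claim about transmitter identity will require juxtacellular labeling.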